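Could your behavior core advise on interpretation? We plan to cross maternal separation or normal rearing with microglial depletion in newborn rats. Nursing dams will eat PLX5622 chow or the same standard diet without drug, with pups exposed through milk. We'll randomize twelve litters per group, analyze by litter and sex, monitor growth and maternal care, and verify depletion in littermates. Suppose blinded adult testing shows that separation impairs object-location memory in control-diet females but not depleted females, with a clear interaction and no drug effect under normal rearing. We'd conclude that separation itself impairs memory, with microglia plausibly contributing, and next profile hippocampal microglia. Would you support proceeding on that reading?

Chow delivers the drug but also sets the nutrition of dam and pups. Because both arms receive the same standard base, a formulation difference cannot explain the interaction. The claim that separation impairs memory rests on randomized, drug-free litters, so it does not depend on how PLX5622 acts.

Separation interrupts nursing and warmth as well as maternal contact. Those are components of the procedure, and growth records would expose substantial undernutrition. Interrupted nursing could also reduce the dose received through milk. However, weaker depletion would tend to leave separated pups impaired, making it a poor explanation for protection, and the littermate measurements directly establish whether depletion occurred.

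PLX5622 reaches the dam first, where it can affect her microglia and mammary macrophages. Altered mothering or milk supply could then soften the separation. The absence of a drug effect under normal rearing does not exclude this, since a maternal effect might emerge only under stress, but care and growth monitoring address its most obvious forms. Subtler changes in milk remain a risk, as do effects on the pups' peripheral macrophages, which also depend on CSF1R. These would undermine a claim that pup hippocampal microglia are necessary. They leave a plausible microglial contribution intact.

Adult testing involves handling and novelty, so it can register altered exploration as well as memory. A general drug effect on performance should also appear in normally reared animals, however, and none is supposed. Their preserved performance likewise argues against a floor effect concealing the deficit. Blinding limits scoring bias, analysis by litter avoids counting siblings as independent, and a clear interaction is stronger evidence than significance in one diet group alone.

Finally, drug withdrawal allows microglia to repopulate, so protection could reflect either their early absence or the properties of their replacements. Both possibilities involve microglia, and both make profiling informative.

The proposed reading is proportionate to such a result in females, and proceeding to hippocampal microglial profiling is supported.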